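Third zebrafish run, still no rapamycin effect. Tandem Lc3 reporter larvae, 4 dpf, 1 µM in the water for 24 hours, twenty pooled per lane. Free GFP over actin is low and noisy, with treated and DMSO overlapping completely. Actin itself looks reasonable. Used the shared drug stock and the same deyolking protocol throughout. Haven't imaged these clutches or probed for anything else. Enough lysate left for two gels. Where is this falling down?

My best bet is the readout. Free GFP is itself degraded in lysosomes, and whole larvae dilute responses in individual tissues. However, you also have no evidence yet that the rapamycin is working, so test that first.

1. Use one gel for phospho-S6 and total S6. Active rapamycin at 1 µM should strongly reduce phosphorylation. If it is unchanged, buy fresh drug, freeze single-use DMSO aliquots and dilute just before dosing. If even the controls lack signal, suspect the antibody or missing phosphatase inhibitors.
2. Run the second as a 15% gel, transfer to 0.2 µm PVDF and probe for Lc3, then GFP. Weak or variable full-length reporter suggests uneven expression, so sort larvae by fluorescence and quantify free GFP over total GFP. Unchanged Lc3-II alone does not exclude increased flux.
3. Check that blot and your old scans near 54 kDa. Tandem reporters can release RFP-GFP intact, which scoring free GFP would miss. This may not apply in zebrafish, so count such a band as product only if it also reacts with anti-RFP and weakens when autophagy is blocked.
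4. Next time, skip deyolking in one set, since little yolk remains by 5 dpf and the handling can add variability. Lyse promptly with protease and phosphatase inhibitors.

If phospho-S6 falls but cleavage stays flat, stop repeating this blot. Split each of three clutches between treatments and count red-only puncta in one tissue, using about ten larvae per group. Imaging at 6 and 24 hours will also catch an early response.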